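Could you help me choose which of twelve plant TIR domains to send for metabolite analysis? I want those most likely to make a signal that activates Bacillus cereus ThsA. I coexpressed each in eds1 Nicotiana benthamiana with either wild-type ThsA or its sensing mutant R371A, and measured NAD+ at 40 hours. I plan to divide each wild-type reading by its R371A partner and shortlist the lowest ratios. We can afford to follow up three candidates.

Hold the shortlist until you have checked the denominator. Your ratio treats R371A as unstimulated enzyme, yet the SLOG domain it alters also seems to restrain catalysis. In leaves this mutant can consume NAD+ with no producer present. A good producer could then give a ratio near one, because both patches are depleted, and dividing by readings near the assay floor would scramble the ranking.

1. Establish the baseline first. Express R371A alone beside wild-type ThsA alone, catalytically dead N112A, empty vector and constitutive SARM1. Confirm comparable ThsA levels by blot. If R371A depletes more NAD+ than wild type, it is autoactive and cannot be your reference. Other pocket mutants carry the same risk.

2. Make a catalytic-glutamate mutant of each TIR domain.

3. Express each active TIR alone, diluting until it neither lowers NAD+ nor kills. This may take an OD600 below 0.01. Use the same dose for its dead version.

4. Pair the active and dead TIRs with wild-type ThsA and with N112A, on replicate plants. Keep ThsA at OD600 0.4 and fill to 0.8 with empty vector. Include BB-loop-activated ThsB as a known producer.

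5. Measure NAD+ at about 40 hours, ion leakage from day three, and death on days five to six. Keep candidates that lower NAD+ without killing.

6. For each candidate, calculate 1 − (NAD+ with wild-type ThsA and active TIR ÷ NAD+ with wild-type ThsA and dead TIR). Shortlist the three highest reproducible scores whose N112A partners show no depletion. Because doses differ, treat the order as approximate.

If you also want to report R371A, test it with active and dead ThsB, reducing its expression if NAD+ is near the floor, and confirm that adding N112A abolishes depletion and death. Why it becomes active remains unsettled, but your shortlist will no longer depend on it.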